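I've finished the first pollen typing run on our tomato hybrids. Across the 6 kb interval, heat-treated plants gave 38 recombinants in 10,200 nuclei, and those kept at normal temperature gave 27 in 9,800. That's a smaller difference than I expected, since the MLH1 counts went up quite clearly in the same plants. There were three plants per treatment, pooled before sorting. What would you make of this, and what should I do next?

This run is too small to tell whether the interval responded. The frequencies are 0.37% with heat and 0.28% without, a 1.35-fold increase with a 95% confidence interval of about 0.8 to 2.2 (p about 0.23). That fits both no change and a rise matching your MLH1 counts. Pooling also hides plant variation, so the real uncertainty is greater.

The two measures needn't agree, either. MLH1 marks class I crossovers across the genome, and the extra ones may fall outside your 6 kb.

I would do the following next:

- Measure background before scaling up. Over 6 kb, false recombinants can be as frequent as real ones, pulling the ratio towards one. This varies between assays, so check yours by running mixed parental pollen alongside both treatments. Every recombinant in that mixture is false. Subtract its frequency from both groups, report raw and corrected ratios, and carry through the uncertainty from all three counts.
- Size the experiment from the MLH1 increase. For 80% power, a 35% rise needs about 55,000 nuclei per treatment and a 20% rise about 160,000, before allowing for background and plant variation.
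- Type plants separately, ideally five or six per treatment at 10,000 to 30,000 nuclei each, and analyse plants as the replicates.
- Check that the pollen came from buds in meiosis during the heat, since other flowers dilute the effect. Tag those buds next time and record pollen viability.

If background rivals the signal, or a larger, corrected run excludes the expected rise, try megabase-scale intervals, which yield many more events and can show whether the extra crossovers went elsewhere.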